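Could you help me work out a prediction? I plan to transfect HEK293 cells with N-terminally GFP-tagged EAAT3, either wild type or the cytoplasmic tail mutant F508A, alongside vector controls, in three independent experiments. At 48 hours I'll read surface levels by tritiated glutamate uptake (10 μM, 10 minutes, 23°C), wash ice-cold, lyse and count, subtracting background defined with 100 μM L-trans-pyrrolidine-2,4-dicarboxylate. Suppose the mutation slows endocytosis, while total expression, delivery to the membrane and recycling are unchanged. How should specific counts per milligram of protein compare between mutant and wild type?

At steady state, the surface fraction of a cycling transporter is roughly the recycling rate constant divided by the sum of the recycling and endocytosis rate constants. Slowing endocytosis alone therefore shifts EAAT3 from endosomes to the plasma membrane. Cycling takes minutes to tens of minutes, so the new distribution will be well established by 48 hours.

Uptake reports that shift provided each surface transporter works equally well. F508 lies in the cytoplasmic tail, away from the substrate and ion sites, so there is little reason to expect altered transport. Using 10 μM glutamate, below or near the Km, is fine because the initial rate scales with transporter number at any fixed concentration. The inhibitor removes nonspecific counts, and the vector controls reveal endogenous transport, which is shared by both groups and would only modestly compress the ratio.

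The size of the effect depends on how much transporter starts inside the cell. As a rough illustration, if 25% of wild type is at the surface, halving the endocytosis rate constant raises that to 40%, a 1.6-fold gain. If half is already there, the same change gives about 1.3-fold.

F508A should give higher specific counts per milligram than wild type, with both above vector, and the increase after vector subtraction should be roughly proportional to the gain in surface transporter.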